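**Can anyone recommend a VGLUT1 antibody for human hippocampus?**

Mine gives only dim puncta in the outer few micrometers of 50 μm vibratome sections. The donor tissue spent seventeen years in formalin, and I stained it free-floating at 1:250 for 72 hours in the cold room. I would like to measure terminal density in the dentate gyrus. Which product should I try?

**Best answer:** Most people would switch products first, but yours may just be penetrating poorly. After the first 72 hours, swap in newly diluted primary, still at 1:250, for another 72. That often fills in the middle without retrieval or clearing. Add a third round if necessary, and shop around only if that fails. Should you move to 100 μm, plan on three primary and two secondary rounds. Before staining, reduce autofluorescence with 18–24 hours of ultraviolet exposure. This rests mostly on qualitative observations, so confirm that puncta appear evenly through your stacks.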